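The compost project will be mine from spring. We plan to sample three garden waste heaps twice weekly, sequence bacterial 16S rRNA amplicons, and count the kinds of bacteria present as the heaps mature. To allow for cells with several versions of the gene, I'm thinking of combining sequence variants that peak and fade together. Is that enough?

On the human tongue, even variants from different families can move nearly in unison. Whether compost behaves likewise is unsettled, but if so, I'd undercount. I'll therefore classify each correlated pair and BLAST it against whole genomes of those taxa and their relatives. Pairs matching clearly different taxa stay apart. If one genome carries both, and their read ratio holds near its copy ratio with neither abundant alone, I'll combine them provisionally. Close pairs lacking a shared genome or sequenced relatives will stay unresolved, and I'll count them both ways.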